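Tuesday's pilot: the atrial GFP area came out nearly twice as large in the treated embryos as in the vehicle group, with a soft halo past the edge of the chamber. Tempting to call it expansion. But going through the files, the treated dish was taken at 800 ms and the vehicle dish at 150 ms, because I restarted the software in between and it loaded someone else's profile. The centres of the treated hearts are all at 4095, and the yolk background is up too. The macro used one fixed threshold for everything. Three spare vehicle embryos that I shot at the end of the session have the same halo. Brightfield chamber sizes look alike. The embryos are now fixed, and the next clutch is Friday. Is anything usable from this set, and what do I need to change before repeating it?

The apparent expansion is almost certainly an exposure artefact. The treated dish got over five times the exposure, which saturated the centres and lifted scattered light above your fixed threshold. The halo in the spare vehicle embryos and the similar brightfield sizes both support that. Check that the spares' metadata says 800 ms, and run the macro on them. If they also come out large, that settles it.

Tuesday's GFP areas and intensities can't be compared between the dishes. Dividing by exposure or changing the threshold won't recover clipped pixels, and the other profile may have changed gain or binning too. The brightfield images are usable for chamber size, provided the scale and cardiac phase match. They suggest no large change, though a subtle one remains possible.

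The fixed embryos are your best chance of an answer before Friday. GFP usually survives paraformaldehyde, so keep them in PBS in the dark at 4°C and reimage both groups together. If the signal is weak or they have been in methanol, stain for GFP or atrial myosin. Fixation alters chamber shape, so compare only within this set. A confocal count of atrial nuclei would also tell you whether there are more cells, which area alone cannot.

On Friday, set the exposure on the brightest hearts across both groups, starting near 150 ms and keeping peaks around 3000 or below. Fix the gain, binning, illumination and zoom, turn off auto-exposure, and save your own named profile, checking it after any restart. Alternate treated and vehicle embryos, matched for stage and orientation. Record short movies and measure at maximal atrial filling, or stop the hearts the same way in both groups.

Analyse blind, subtracting background before applying one threshold rule, and inspect the outlines. Have the macro flag any file with pixels at 4095 or a mismatched exposure, and run it on the first few images while the embryos are still alive.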